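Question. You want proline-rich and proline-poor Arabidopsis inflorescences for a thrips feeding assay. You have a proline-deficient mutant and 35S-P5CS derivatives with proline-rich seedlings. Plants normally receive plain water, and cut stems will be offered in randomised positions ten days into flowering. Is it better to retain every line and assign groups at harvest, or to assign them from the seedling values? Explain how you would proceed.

Model answer. Insects may favour one side of an arena, but randomising positions deals with that. The weakness lies in labelling material by a property it had when younger. If the property fades, the contrast disappears while the labels remain.

Expression of 35S-driven P5CS can collapse as plants flower, apparently through silencing. Both sets of stems could then be poor in proline, and equal feeding would be misread as indifference to it.

Retain every line and assign groups by floral assay. Selection alone may yield no rich group, so also water with 100 mM NaCl twice a week from the onset of flowering. For unknown reasons, this can restore floral proline to about the normal unstressed level, with no evident worsening of pollen defects. Salt may itself affect feeding, so offer salted transgenics against salted mutants, keeping unsalted sets and wild type as references. As support for the treatment is slim, confirm the proline difference in at least three inflorescence samples per group.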